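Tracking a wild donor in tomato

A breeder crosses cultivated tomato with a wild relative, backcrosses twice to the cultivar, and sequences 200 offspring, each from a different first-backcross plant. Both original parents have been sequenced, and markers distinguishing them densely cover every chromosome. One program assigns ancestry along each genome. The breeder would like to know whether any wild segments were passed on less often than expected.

The program's calls can be averaged and read directly. Extra caution is needed when donor ancestry is both ancient and scarce. Its fragments are then tiny, and programs find them more readily where low recombination has left them longer. The resulting maps can conflict below several megabases, and their apparent relationship with recombination can change sign with the software or probability cutoff.

This pedigree, however, contains just two backcrosses. Wild segments still cover large parts of chromosome arms, and each is supported by many markers, whatever the local crossover rate.

Proceed with the ordinary segregation test. An offspring has a one-in-four chance of being heterozygous at any locus, so 50 carriers are expected among 200, equivalent to a wild allele frequency of 12.5%. Count carriers at each marker and apply a binomial test with n = 200 and probability 0.25, correcting for multiple tests. Merge adjacent significant markers into intervals. A shortage of carriers is evidence of reduced transmission or survival, although the responsible gene could lie anywhere in a wide region.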